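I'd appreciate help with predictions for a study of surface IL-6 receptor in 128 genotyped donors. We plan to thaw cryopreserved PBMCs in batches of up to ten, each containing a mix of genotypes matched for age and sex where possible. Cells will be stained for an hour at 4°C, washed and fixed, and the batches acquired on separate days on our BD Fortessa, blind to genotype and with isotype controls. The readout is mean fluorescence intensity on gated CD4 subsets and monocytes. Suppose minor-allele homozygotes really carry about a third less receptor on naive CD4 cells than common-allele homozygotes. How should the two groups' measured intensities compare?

With a fixed staining protocol and detectors in their linear range, fluorescence above background is roughly proportional to the number of receptors per cell. The scale can move between days as laser output or detector sensitivity changes, but that multiplies the readings of everyone in a run by about the same factor. To create or cancel a genotype difference, it would have to coincide with genotype, and each of your batches contains a mix. Drift will therefore add some scatter without favouring either group, and on a maintained Fortessa it is usually small beside a difference of one third.

Minor-allele homozygotes should show about two thirds of the background-subtracted intensity of common-allele homozygotes on naive CD4 cells. For example, a specific signal of 900 in the common-allele group would correspond to about 600 in the minor-allele group. Raw intensities will differ by somewhat less in percentage terms because both include background. Individual donors may overlap, but the group difference should be clear, and including batch in an analysis of log intensities will sharpen the estimate.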